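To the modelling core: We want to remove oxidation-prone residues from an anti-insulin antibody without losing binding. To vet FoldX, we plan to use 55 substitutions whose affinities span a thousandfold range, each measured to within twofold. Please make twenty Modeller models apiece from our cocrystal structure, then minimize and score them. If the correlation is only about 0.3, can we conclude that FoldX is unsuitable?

Thanks for the request. Noisy affinities would be most people's first suspect, but your errors are far too small relative to your range to explain so low a value.

Our concern is that every replicate passes through the same upstream processing. Any distortion introduced there is inherited by all of them, so their agreement cannot reveal it. Evolutionary biologists meet this when dating lineages: resampling one sequence alignment gives a tight age interval, yet reprocessing the sequences can move the age far outside it.

For you, that upstream step is Modeller. Flaws common to its structures would depress the correlation, and you could give up a score capable of finding harmless replacements.

So no, the result would describe Modeller and FoldX in combination, even with your close template and minimization. On Rosetta structures, a FoldX correlation of about 0.3 can become about 0.6. The reason is unproven and the evidence limited, so we can't promise that gain.

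We suggest ordering twenty models per sequence, including the parent, from each builder, with one template and one minimization protocol. We would run FoldX, with its repair step, and a few other fast scores on both sets, then compare pairings by bootstrapping over variants. Please reserve some variants for confirming the winner.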